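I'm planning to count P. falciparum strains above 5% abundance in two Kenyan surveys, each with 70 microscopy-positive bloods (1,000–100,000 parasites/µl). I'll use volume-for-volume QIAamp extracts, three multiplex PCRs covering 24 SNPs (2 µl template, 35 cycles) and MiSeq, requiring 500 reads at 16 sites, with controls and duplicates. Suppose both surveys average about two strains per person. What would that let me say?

Your densities span a hundredfold, so the sparsest samples could lose minority strains if too few genomes entered the PCR. At 1,000 parasites/µl, however, 2 µl holds roughly 2,000 genomes, and a 5% strain contributes about 100. Even losing half during extraction leaves 50 per reaction, and 500 reads gives about 25 from that strain at each informative site. Strains right at 5% will sometimes fall either side of the cutoff, but template shortage won't materially lower your counts.

You could say that microscopy-positive people carried about two distinguishable strains above 5% abundance in both surveys, with no detectable difference in multiplicity of infection. Assuming a standard deviation of about one strain, 70 samples per survey gives a 95% interval on the difference of roughly ±0.3 to 0.4 strains. That argues against a large difference while allowing a small one. Report that interval alongside the proportion of mixed infections in each survey. Similar counts are compatible with similar transmission, although multiplicity tracks transmission only loosely.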